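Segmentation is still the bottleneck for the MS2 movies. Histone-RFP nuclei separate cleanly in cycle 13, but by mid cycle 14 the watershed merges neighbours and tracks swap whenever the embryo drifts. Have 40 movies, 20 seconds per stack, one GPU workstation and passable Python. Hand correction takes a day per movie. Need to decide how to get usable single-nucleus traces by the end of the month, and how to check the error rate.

I'll replace the watershed with Cellpose and correct drift before tracking, since merges and swaps need separate fixes.

In week one, I'll project just the nuclear layer, correct 10 to 20 crops weighted towards mid cycle 14, and fine-tune the pretrained model, holding out two movies for testing. StarDist is my alternative if it's too slow, and 3D is only worthwhile where nuclei overlap in projection.

In week two, I'll estimate drift from the histone channel with scikit-image's phase_cross_correlation and apply it to both channels. I'll link each cycle separately in trackpy, with a search radius of about half the nuclear spacing and a two-frame memory. Spots get measured in the raw 3D stacks. Then I'll run all 40, flagging position jumps, area changes above about 30% and nuclei with two well-separated spots.

Week three is for checking. I'll follow 150 random accepted tracks by eye across several movies, counting merges and swaps per complete trace. Zero errors would put the rate below about 2% with 95% confidence, and under 5% is my target. I'll also compare rejection rates by position and time, so filtering doesn't bias the pattern.

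If it still fails by then, I'll keep only the reliable early part of cycle 14, or correct flagged tracks in napari for the best ten movies.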